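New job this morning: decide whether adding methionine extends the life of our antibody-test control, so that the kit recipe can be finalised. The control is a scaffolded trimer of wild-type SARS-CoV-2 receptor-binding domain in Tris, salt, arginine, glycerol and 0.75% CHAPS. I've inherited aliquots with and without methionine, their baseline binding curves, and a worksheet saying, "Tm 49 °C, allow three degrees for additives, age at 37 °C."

What must this experiment imitate? It should speed up the slow damage that folded protein suffers in storage, so the three-degree allowance deserves attention first.

I start with the source buffer. The 49 °C figure is for protein without detergent. For this construct in 0.75% CHAPS, I should expect about 37 °C. The worksheet would put me at the midpoint, where losses from unfolding could swamp any protection against oxidation. I could reject a useful additive.

Next I need my own curves. Differences in pH or salt might explain part of that gap, and findings for other proteins go both ways. I'll heat both recipes and their CHAPS-free counterparts from 20 to 95 °C while collecting tryptophan spectra. On the barycentric mean wavelength plot, I'll take the first transition's maximum slope as Tm and note where the baseline ends.

Then I'll pick a shared hold below both recipes' onsets, beginning 10–12 °C under the lower Tm. Would a smaller gap do? The two-state unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), with kelvin temperatures and R = 8.314 J/mol/K. Assuming an enthalpy of 300,000 J/mol for illustration, I get about 13% at 32 °C and 2% at 27 °C. I need the full gap.

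If the fluorimeter is booked, I'll use 25 °C. Buying a stabilised version wouldn't rescue the worksheet, since those melt at only about 43 °C in CHAPS.

Finally, I'll pull aliquots on days 0, 1, 3 and 7 and measure receptor binding beside matching −70 °C stocks. A prompt fall would make me suspect the temperature. Good binding could reflect refolding, and an absence of aggregates says little, so the curves remain my evidence for folding. If neither recipe declines, I'll extend the hold before judging methionine.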